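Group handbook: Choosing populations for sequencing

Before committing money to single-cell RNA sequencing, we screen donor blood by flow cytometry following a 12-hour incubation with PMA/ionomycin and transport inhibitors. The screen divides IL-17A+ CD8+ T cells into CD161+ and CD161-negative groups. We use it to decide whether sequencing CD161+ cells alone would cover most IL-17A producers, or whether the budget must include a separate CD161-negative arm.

1. Do not choose arms from surface-only CD161 data. Activation apparently internalizes the marker, which inflates the negative group and could justify an unnecessary arm.
2. Label viability, CD3 and CD8, then fix, permeabilize with the Foxp3 kit and Fc-block. This makes internal CD161 accessible.
3. Combine DX12 anti-CD161 with anti-IL-17A in permeabilization buffer for 30 minutes at 4°C, and wash twice. This clone tolerates the fixation and regains at least part of the lost signal.
4. Divide CD161+ IL-17A+ CD8+ T cells by all IL-17A+ CD8+ T cells, gating against a permeabilized fluorescence-minus-one tube. This gives provisional coverage based on surface and internal protein.
5. Divide the stimulated CD161+ frequency by that of identically processed unstimulated cells, since the extent of recovery is uncertain. If the ratio is well below one, examine cell death and shorten stimulation.
6. Before dropping either arm, sort resting cells by CD161, stimulate each fraction and measure IL-17A. Internal CD161 could be newly made, so the screen cannot prove which cells started out positive.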